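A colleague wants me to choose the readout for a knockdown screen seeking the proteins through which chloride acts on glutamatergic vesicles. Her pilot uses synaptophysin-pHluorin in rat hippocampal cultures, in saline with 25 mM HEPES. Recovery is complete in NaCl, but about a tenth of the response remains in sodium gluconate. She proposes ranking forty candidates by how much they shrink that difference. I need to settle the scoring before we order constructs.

A recycled vesicle carries a sample of the bath, and in low chloride its final pH depends on the buffer in that sample. The pump probably stalls after delivering a limited number of protons. Her matched HEPES therefore doesn't protect us, and we could end up ranking genes on a plateau that another saline would erase.

My priority is to cross chloride, gluconate and non-buffering methanesulfonate with 5 and 25 mM HEPES. Gluconate binds few protons on paper, but that arithmetic can't replace the controls. Iodide is no use because it passes through many chloride conductances.

I'll switch solutions just before imaging to limit cytosolic changes, and analyse GABAergic boutons separately using a luminal VGAT antibody. Substitution shrinks responses, so I'll scale baseline to zero and the end of stimulation to one, then fit an exponential with a free plateau, P.

That decay mixes retrieval with acidification. To separate them, I'll rapidly apply MES saline at pH 5.25 immediately after stimulation, image at about 5 Hz and fit the protected signal. An unstimulated quench will give me background and exchange speed. Controls should have a time constant near 5 seconds at room temperature.

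If the plateau resists acid, it is internal, though its cause remains open. I can then define f(pH) = 1/(1 + 10^(1.35 × (7.09 − pH))), calculate q = f(5.6) + P × [f(7.3) − f(5.6)], and obtain pH = 7.09 − log10(1/q − 1)/1.35. Her tenth would mean roughly pH 6.3.

I expect low HEPES or methanesulfonate to remove the plateau and leave the slowing. In that case, we score the screen on acidification rate in chloride versus methanesulfonate. If the plateau survives every substitution, I'll examine retrieval, free calcium and a true chloride requirement. The evidence behind my expectation is thin, so the order waits for our own six conditions.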